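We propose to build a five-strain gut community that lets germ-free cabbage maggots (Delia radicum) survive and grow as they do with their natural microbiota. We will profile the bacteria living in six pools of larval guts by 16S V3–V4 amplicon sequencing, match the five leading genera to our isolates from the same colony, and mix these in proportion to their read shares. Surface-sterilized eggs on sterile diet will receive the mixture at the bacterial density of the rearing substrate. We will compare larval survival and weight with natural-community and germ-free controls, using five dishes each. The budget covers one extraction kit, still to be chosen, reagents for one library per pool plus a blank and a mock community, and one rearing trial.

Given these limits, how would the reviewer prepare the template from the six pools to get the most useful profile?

The read shares will become the recipe for the only rearing trial, so extraction bias could change both which strains are chosen and how much of each is added. Gentle lysis would favour easily broken Gram-negative cells, which argues for bead beating. Reagent contamination is less worrying, since pooling raises biomass and the blank should expose it.

A stool or soil protocol, however, works on the expectation that most 16S templates come from the community of interest. A cabbage maggot gut also contains insect tissue and, if the colony feeds on roots, plant material. Insect nuclear DNA mostly just dilutes the template, but plastid and plant mitochondrial sequences can amplify with V3–V4 primers. The gut cells may also carry Wolbachia, which could rank as a leading genus although it cannot be grown on plates or supplied in the mixture. The mock community would reveal none of this.

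It is tempting to remove these sources by filtration, slow centrifugation or selective host lysis. Yet those steps risk discarding bacteria attached to food and the gut wall, or destroying fragile ones, and there are no spare libraries to measure the loss. Unwanted reads can be recognised by sequence and mainly cost depth. Even if they took 90 percent of 50,000 reads, the remaining 5,000 should identify the leading genera. Selective loss of bacteria could not be repaired afterwards.

DNA from dead, ingested bacteria could also inflate some shares. Propidium monoazide might reduce it, but the treatment needs light to penetrate the sample and live cells to stay intact, and neither is assured in a cloudy gut homogenate. I would not introduce it untested.

I would therefore dissect guts from surface-cleaned larvae, rinse them in sterile buffer, and extract each pool whole with a bead-beating kit that removes plant inhibitors and elutes in a small volume. The mock should consist of whole cells, including tough Gram-positive ones, and go through the same extraction alongside the blank. Organelle and intracellular symbiont reads should then be removed before genera are ranked and shares recalculated. I am fairly confident this will find the dominant gut genera, though the shares will only approximate live cell proportions.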